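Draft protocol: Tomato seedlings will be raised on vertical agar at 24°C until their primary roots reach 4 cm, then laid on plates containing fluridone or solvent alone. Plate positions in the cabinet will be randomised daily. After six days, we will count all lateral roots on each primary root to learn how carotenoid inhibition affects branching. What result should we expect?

Comments: Uneven lighting would be a natural concern with a bleaching agent, but randomising positions deals with it. Notice instead that one score will cover two kinds of tissue, the first 4 cm and whatever grows under treatment. When the ingredients of a score disagree, it understates the one that changes. In a rubber-hand illusion with the real hand visible, a wrong-sided dummy weakens the sense of owning it but seems to spare the feeling of touch on both hands, so averaging the ratings blurs the effect.

Here the two lengths of root are the two ratings, and the total may show a misleadingly small change. In Arabidopsis they actually pull against each other. Transfer to fluridone adds laterals to existing root, apparently through a short-lived auxin increase, while suppressing them on later growth. The extra laterals are real, although shorter roots also inflate density. Whether tomato does likewise is a suspicion, which these changes should settle:

1. Mark each tip's position at transfer, on control plates too.
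2. Scan daily. Three to four days suits scoring in Arabidopsis, but tomato's timing may differ.
3. Record emerged laterals and root length both above and below the mark, since new growth alone would miss any induction.
4. Compare each zone with its control counterpart. If the pattern carries over, you should see more laterals above the mark and fewer below.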